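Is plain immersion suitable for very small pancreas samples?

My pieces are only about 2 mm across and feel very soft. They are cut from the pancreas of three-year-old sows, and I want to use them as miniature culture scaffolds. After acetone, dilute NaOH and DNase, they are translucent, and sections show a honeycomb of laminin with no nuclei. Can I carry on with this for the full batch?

Yes, carry on. The small, soft pancreas samples that call for special handling are those from embryos and newborns. Their matrix is still immature and can lose its architecture as soon as the cells are stripped out, so it gets a quick crosslink first (5 mM EDC for 5 minutes).

Yours come from three-year-old animals. Cutting an adult gland into little pieces does not change the maturity of its matrix, and healthy pancreas normally feels soft. The honeycomb you see is consistent with a framework that is supporting itself. Crosslinking would modify it needlessly and, if overdone, could attach cell-surface proteins that you want to wash away.

For the full batch, keep the piece size and the ratio of liquid to tissue the same, and agitate steadily. Replace the acetone partway through, since sow pancreas can be fatty, and end the alkali step when the centers clear. Section a few pieces through the middle to check for leftover DNA and cell protein. Then wash extensively, equilibrate in culture medium and seed.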